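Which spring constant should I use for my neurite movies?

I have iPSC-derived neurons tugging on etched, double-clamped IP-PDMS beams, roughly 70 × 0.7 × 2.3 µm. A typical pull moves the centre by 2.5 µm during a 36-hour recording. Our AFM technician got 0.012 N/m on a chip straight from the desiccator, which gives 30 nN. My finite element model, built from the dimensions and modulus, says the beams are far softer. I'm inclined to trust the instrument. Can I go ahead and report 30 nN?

Hold off, because neither number describes the beam your neurons pulled. Your technician measured it dry, and beams like these can lose around five-sixths of their stiffness on going into liquid. Your provisional estimate is therefore 0.002 N/m, or 5 nN. Neuronal traction is typically around 5–11 nN, so an average of 30 is itself a reason to check.

The simulation probably errs in the opposite direction. Without prestress, expect finite elements to come out around threefold below the wet stiffness, and 192EI/L³ around eightfold below. Tension from shrinkage might explain this, though that is untested. Don't borrow a large-deflection factor from an untensioned model either, since it exaggerates stiffening when tension dominates.

Book another AFM session and do this:

1. Use matching beams printed near the substrate edge. Stand the chip at 90° so the probe pushes across their thin width.
2. Fit a calibrated tipless cantilever with stiffness k_c within threefold of the expected wet value, here about 0.0007–0.006 N/m.
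3. With everything submerged, take slow curves on rigid substrate and at midspan. This is the step that changes your answer most.
4. Divide the rigid slope by the beam slope to get S. Calculate k = k_c/[(S − 1)cos²θ], where θ is cantilever tilt.
5. Repeat in 37°C medium across 36 hours. Expect little change, as stiffness tends to hold for about two days once wet.
6. Push out to your largest cellular deflection, since otherwise you are assuming linearity. If the response bends, use the curve itself.
7. Apply F = kδ to live midspan deflections, because fixing and drying can distort beams. Contacts near the supports need a higher, local stiffness. Keep events where one cell pulls and the beam recoils afterwards.

The factor of six comes from a single material, geometry and etch, so publish your own wet value.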